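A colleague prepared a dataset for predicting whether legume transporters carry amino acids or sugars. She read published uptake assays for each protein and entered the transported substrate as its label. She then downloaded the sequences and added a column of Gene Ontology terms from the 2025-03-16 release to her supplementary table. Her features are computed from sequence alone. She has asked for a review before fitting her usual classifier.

A label inherited through an ontology depends on every link between the annotated term and the class term. One wrong link can turn accurate annotations into false labels, whatever their evidence codes. The release she used has such a link, which puts glutamate-gated ion channels (GO:0004970) under amino acid transporters (GO:0015171).

Had she gathered her classes that way, she would need to list the descendants, compare each contributing definition with her class, subtract misplaced branches, rematch direct annotations and inspect the resulting families.

Her labels, however, come from uptake assays that she read herself. The ontology column determines neither membership nor features, so a faulty link has no route into the model. Pruning would change nothing, and she should continue with her normal procedure.

1. She should match each assayed protein to its sequence accession, remove duplicates and retain the reference supporting each label.
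2. She should count the proteins in each class and tabulate their families. This shows how broadly the dataset samples transporters and how many folds it can support.
3. She should group close homologues into the same fold, keeping class proportions as even as possible. Otherwise, nearly identical proteins from related legumes could make prediction look too easy.
4. She should fit scaling, feature reduction and model settings within the training folds. If she normally removes statistical outliers, that also belongs within training folds, since discarding difficult test cases can inflate the score. An unusual sequence is no reason to overturn a sound assay.
5. She should report balanced accuracy and its variation between folds, treating differences smaller than that variation cautiously. Any disputed label should be settled by returning to the assay.

Her methods section should state that substrates were assigned from transport measurements and that the ontology terms are descriptive. She can go ahead with the labels she has.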